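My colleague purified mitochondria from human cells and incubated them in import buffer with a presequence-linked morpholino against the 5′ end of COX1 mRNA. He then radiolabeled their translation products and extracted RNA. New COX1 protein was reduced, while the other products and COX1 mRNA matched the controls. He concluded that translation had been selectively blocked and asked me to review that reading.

Accept his conclusion and proceed. Rapid, strong COX1 mRNA loss becomes a consideration when a blocking morpholino, rather than an internal-site one, is given to cultured cells. He treated isolated mitochondria, where RNA is expected to stay level, and his labeling already demonstrates selective silencing. No correction for depletion is needed. If he later treats cells, he should measure each target's RNA and protein synthesis afresh. Impaired translation is only a proposed explanation for the loss there, and results with ribosome inhibitors are mixed between labs.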